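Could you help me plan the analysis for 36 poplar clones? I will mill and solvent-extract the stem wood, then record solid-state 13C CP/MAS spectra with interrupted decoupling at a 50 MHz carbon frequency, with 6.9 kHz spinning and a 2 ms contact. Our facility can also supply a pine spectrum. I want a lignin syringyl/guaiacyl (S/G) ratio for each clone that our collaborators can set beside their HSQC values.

Get your ratios by constrained peak fitting. Subtracting the pine spectrum as a G template would give about half of your collaborators' values and squeeze the clones together.

Put an S peak at 153 ppm and G peaks at 148.5 and 146.5 ppm, adding any neighbors that overlap the window. Refine this model on one typical clone, letting positions move no more than 0.1 ppm. Then comes the essential step, which is to freeze positions, widths and shapes so that only amplitudes change across the 36 spectra. Divide each S area by the sum of the two G areas. Expect to land within roughly 0.3 of HSQC for most clones, with the lowest ratios reading high.

Results differ between labs, so begin by putting a few low, middle and high clones through both fitting and subtraction. If the answers match, either will serve. If they don't, send those woods to your collaborators for HSQC and adopt the closer method. Should neither come close, present your numbers only as trends specific to the method used.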